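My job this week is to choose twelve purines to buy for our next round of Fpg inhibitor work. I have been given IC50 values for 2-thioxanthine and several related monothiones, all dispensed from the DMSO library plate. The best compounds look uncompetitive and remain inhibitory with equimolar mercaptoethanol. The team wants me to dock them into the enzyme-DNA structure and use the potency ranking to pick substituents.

Before docking, I need to know what this ranking measures. 2-Thioxanthine itself does not inhibit at 400 µM, but the disulfide it can form in DMSO works at low micromolar levels and can oxidise the zinc finger. I could be ranking how far each well has oxidised. Irreversible damage can look uncompetitive, and matching the compound with thiol may slow it only twofold or less.

I will therefore hold the order and do three things.

1. I will measure disulfide in each stock by LC-MS and repeat the IC50s with fresh reduced compounds made up without DMSO.
2. I will mix inhibitory doses with 5 µM Fpg and 100 µM PAR, a zinc indicator, omitting EDTA. Using zinc standards and solvent and enzyme-free blanks, I will convert an hour's readings at 500 nm to zinc per enzyme and fit A(1 − exp(−kt)).
3. I will repeat release and activity measurements with five TCEP equivalents per compound.

Evidence beyond 2-thioxanthine is thin, so each analogue needs checking, including non-reducing protein mass spectrometry. If potency follows disulfide content, docking the thiones cannot justify our purchases.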